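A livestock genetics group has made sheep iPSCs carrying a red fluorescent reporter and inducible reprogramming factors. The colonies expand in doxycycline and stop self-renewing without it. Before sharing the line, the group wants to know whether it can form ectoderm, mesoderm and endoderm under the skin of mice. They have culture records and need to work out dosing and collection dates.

The tissue available at harvest is what grew during induction minus what was lost afterward. Cells that need transgenes in a dish may still need them after engraftment. Two weeks of doxycycline followed by a month without it can therefore build a tiny graft and let it regress, giving a false negative.

For a sphere, V = πd³/6, so the fraction remaining is (final diameter/starting diameter)³. Halving the diameter leaves one eighth, and dependent pig grafts can shrink that much in a week. Yet markers of all three germ layers can be detectable by then. It follows that you should grow a large graft first and keep withdrawal short.

1. Maintain cells in doxycycline, typically 2 µg/mL, until collection. Inject 1.5 million subcutaneously without matrix into NOD-SCID mice. Use at least six per group, since perhaps half will form tumors.
2. Supply 2 mg/mL doxycycline in drinking water from injection. Follow an untreated group equally long.
3. Wait until each tumor approaches 10 mm, within humane limits. Allow two to four weeks for appearance and about seven in total, but let size decide.
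4. Change to plain water and measure daily. Harvest after seven days, or earlier if the diameter halves or falls to 5 mm. Do not await regrowth.
5. Examine histology and stain for βIII-tubulin, smooth muscle actin and SOX17. Require overlap with the red reporter, because host tissue can stain too.

The timings come from thin evidence in pig cells and may differ in sheep. Some lines form no tumors even with induction, and it is unknown whether differentiation requires withdrawal. Your daily measurements will show whether these grafts regress. For more mature tissue, pilot longer withdrawal in extra animals. A positive result demonstrates three-lineage differentiation after transgene-supported growth, without establishing complete reprogramming.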